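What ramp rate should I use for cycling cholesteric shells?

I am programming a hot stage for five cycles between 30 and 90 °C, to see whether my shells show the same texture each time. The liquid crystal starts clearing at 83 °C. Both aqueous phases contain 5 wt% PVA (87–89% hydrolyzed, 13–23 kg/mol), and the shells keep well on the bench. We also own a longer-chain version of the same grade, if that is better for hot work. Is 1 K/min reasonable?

The hydrolysis figure on your bottle matters more than the ramp. At 5 wt%, the 80–89% grades can leave you with broken shells seconds into the first isotropic-to-cholesteric transition. Bench life tells you nothing about that moment, and your longer-chain version has the same weakness.

Make a fresh batch with either 98% (13–23 kg/mol) or 99+% (85–124 kg/mol) PVA. Keep 5 wt% in each phase, and expect to need 90–95 °C to get it into solution. These grades also mostly or completely eliminate the move toward normal anchoring near clearing, so do not worry if you see few focal conic domains or none.

Then put a small aliquot through your whole program, slowing to about 0.3 K/min near 83 °C. Have the camera running before each descent. Birefringence that grows evenly is a good sign, while isolated bright islands go with failure. Even intact shells will return with a disordered fan texture.

Tally the survivors after every cycle. The evidence is qualitative, from a single family of mixtures, and survival over repeated cycles has not been established.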